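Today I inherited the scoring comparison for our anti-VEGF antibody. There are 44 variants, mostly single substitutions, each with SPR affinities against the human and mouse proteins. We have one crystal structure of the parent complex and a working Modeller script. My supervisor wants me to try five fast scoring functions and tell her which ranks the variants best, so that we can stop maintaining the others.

The routine way would be to run the script, score its output five ways and keep the winner. But that only tells me which score suits Modeller's structures. A useful score might show just half the correlation it could reach on another builder's models. A close template does not protect me, and neither does tidying up: repair never moves the backbone, and a mean retains whatever all the models get wrong.

So I will set some variants aside, then build about twenty models per complex, parent included, in both Rosetta and Modeller. Template and minimization stay fixed. Each score gets its usual preparation, and I will correlate its ensemble means with RT ln Kd, adding models if the correlation has not leveled off. Human and mouse need separate plots first, since antigen-dependent offsets could distort a pooled result.

That gives ten combinations to compare by resampling variants, with the best checked on those I set aside. Evidence that Rosetta generally wins is slim, so I won't presume it. My recommendation will name a builder and a score together.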